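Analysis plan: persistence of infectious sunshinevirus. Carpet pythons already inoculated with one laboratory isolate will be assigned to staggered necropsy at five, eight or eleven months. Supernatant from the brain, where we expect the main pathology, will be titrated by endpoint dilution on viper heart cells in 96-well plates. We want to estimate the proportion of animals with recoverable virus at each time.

Each endpoint arises from virus that grows out of the chosen specimen, so it reflects the specimen as well as the snake. At these stages, brain has the most consistent lesions yet yields no virus in routine culture. Diluting the same supernatant across a plate would score infected animals as negative.

The plan is therefore amended as follows.

1. The primary necropsy outcome will be recovery from pooled liver and kidney, which often yield virus.
2. Living animals will have weekly oral-cloacal swabs collected into 3 mL of sterile phosphate-buffered saline. Those with high qPCR loads will be passed through a 0.45 µm filter and cultured.
3. Swab recovery is established through roughly eight months, so later swabs will be analysed separately.
4. A positive culture will require both syncytia and qPCR confirmation.
5. Brain will be reserved for histology, qPCR and viral staining.

Because liver and kidney miss some infections, we will record negative cultures as "virus not recovered" and report each positive proportion, by specimen, as a minimum estimate of persistent infection.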